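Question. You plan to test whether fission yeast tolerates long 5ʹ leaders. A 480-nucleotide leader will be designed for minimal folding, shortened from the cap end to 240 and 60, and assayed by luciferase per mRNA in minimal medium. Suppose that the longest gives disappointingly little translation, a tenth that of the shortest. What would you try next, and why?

Model answer. The series varies the amount of a material designed to be inert in just one respect. Such design biases its makeup, and any side effect of the bias grows with the amount used.

Avoiding folding can enrich cytosine-rich motifs, which accumulate with length and probably exaggerate its cost in budding yeast. In fission yeast this is only a suspicion, but it could make a tolerant organism look intolerant. Differing cap ends could contribute too.

I would count these motifs, then rebuild the same three lengths without them or upstream start codons, keeping pairing low. All would share their first 45 nucleotides and start codon context. Budding yeast's roughly twofold benchmark may not transfer, so I would confirm transcript starts and assay both series together. If sequence was mimicking a length effect, the rebuilt curve should be flatter.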